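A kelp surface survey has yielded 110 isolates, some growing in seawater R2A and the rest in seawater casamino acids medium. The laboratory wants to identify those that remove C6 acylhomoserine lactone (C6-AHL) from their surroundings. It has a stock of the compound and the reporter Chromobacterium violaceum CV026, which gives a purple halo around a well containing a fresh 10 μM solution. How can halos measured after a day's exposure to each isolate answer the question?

Halo size depends on the starting dose, the fraction spared by the cells, the fraction spared by the liquid, and the reporter's ability to respond in that liquid. Only the second quantity describes the isolate. If either of the last two approaches zero, the halo vanishes whatever the cells do.

Both of these seawater media can have that effect, so incubating AHL in them could make all 110 isolates look positive. No correction can recover the answer once the control is blank too. Whether the cause is alkaline ring opening or reporter interference is unknown, so buffering is not a dependable cure. It follows that cells should grow in their medium but meet the AHL in another liquid, phosphate-buffered saline (PBS).

1. Establish that AHL in cell-free PBS gives a strong halo after the full incubation.
2. Grow each isolate until turbid. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, remove all medium, and wash once in PBS.
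3. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL.
4. Shake at 30°C and 150 rpm for up to 24 hours, alongside cell-free PBS with and without AHL. Check that the final pH is below 7.5.
5. Pellet again. Load equal supernatant volumes into 6 mm wells in LB agar overlaid with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100.
6. After 24 hours at 30°C, score reduced halos only against a clearly purple incubated control.
7. Retest hits after killing them at 100°C for 15 minutes. Persistent loss suggests adsorption or heat-stable activity.
8. Confirm by ethyl acetate extraction and liquid chromatography with mass spectrometry. Percent loss equals 100 × (1 − sample signal / incubated control signal).

Changing the liquid also removes secreted enzymes and may stress salt-dependent cells, so negatives do not exclude activity. Any saltier buffer must pass step 1.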